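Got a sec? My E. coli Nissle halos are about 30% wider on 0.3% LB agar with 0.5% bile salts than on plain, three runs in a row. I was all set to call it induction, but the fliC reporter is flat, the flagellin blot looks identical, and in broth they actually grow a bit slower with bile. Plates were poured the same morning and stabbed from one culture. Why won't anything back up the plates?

My best bet is that bile is softening your agar. Bile salts can weaken 0.3% LB agar even at 0.1%, and a looser gel should let cells spread further without more flagellin. Slower broth growth argues against a simple growth advantage.

First compare uninoculated plain and bile plates at assay temperature, by how far identical small beads sink in a fixed time. If yours soften, pour bile plates at 0.3, 0.35, 0.4 and 0.45% agar and repeat with the one closest to plain in firmness. Softening may not explain the whole 30%, so see whether a gap remains.

Equal firmness doesn't guarantee equal pores, so also film cells grown and kept in broth with and without bile, comparing speed, tumbling and the fraction moving. Swimming or chemotaxis can change without extra flagellin.

Check where the cells are, too. Bile salts are surfactants and may let Nissle spread over the agar or along the plastic underneath. Look for a surface film or lobed edge, and cut through a halo to see its depth. If that's the cause, dry the plates longer and stab only halfway down.

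Next run, compare plain, bile and 0.02% Tween 80 plates, adding a nonmotile mutant if you have one. Tween reproducing the effect at unchanged firmness suggests wetting. A spreading mutant means passive movement, but one that stays put doesn't exclude softening. Include NaCl matched to the added sodium, roughly 12 mM, and measure hourly to separate an earlier start from a faster front.

If nothing distinguishes them, report increased soft agar spreading of unresolved cause, with no detectable change in flagellin. Just make sure the reporter and blot used cells from the halo edge, since broth samples could miss induction on plates.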